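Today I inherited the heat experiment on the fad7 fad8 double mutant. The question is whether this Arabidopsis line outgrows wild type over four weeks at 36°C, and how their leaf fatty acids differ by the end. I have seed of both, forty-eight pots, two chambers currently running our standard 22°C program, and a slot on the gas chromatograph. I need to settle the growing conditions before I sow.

The obvious move is to turn one chamber up, water generously, and let transpiration cool the leaves. But that leaves humidity at our usual 60%, where both lines could stall and I would wrongly conclude that neither tolerates 36°C. I need at least 80% for all four weeks.

I can see why from the vapor pressure deficit, with T in °C and RH in percent:

VPD = 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100).

My controls experience 1.1 kPa. The hot plants would face 2.4 kPa at 60%, probably more than their roots can keep up with, but only 1.2 kPa at 80%. Humidifying therefore also makes the chambers comparable.

I will log the hot chamber at pot height and borrow a humidifier if it falls short. Seedlings will get a week at 17°C before transfer. Since 80% is a rule of thumb and the water stress explanation is an inference, I will send some wild type through first. If either line fails, I will compare humidities at 36°C before blaming its genes.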